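Staining RNA in whole mouse embryos is supposed to show when a gene switches on. I've been reading that weak expression in the dense jaw can go unseen even with extra probe, although frozen sections reveal it. Poor penetration is the possible reason.

Leaf hairs offer a second example. Gently collected ones take up a pectin dye slowly, while vortexed ones stain within minutes, probably through damage. In each, success on accessible material gives false confidence about material that molecules have trouble crossing.

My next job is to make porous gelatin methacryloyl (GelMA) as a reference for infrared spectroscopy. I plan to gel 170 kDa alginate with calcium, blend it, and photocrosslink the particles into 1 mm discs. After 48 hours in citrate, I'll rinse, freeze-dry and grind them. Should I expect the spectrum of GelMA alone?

I'm counting on easy passage too, only outward. The GelMA is my dense jaw or undamaged hair, and alginate is the molecule that has to cross. Watching loose particles dissolve would be as misleading as watching the vortexed hairs stain. I could get carbohydrate bands from residue and wrongly assign them to GelMA.

Citrate only strips the calcium, and chains this long can remain for two days, probably caught in the mesh. Rather than sectioning or simply waiting, I'll make them shorter: 20 mg/mL, stirred covered at 80 °C for three days, then dialyzed at 3.5 kDa and freeze-dried. The resulting 16 kDa material can clear in 48 hours.

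Accounts from other labs conflict, so I'll image pilot discs made with heated and unheated fluorescent alginate before and after leaching. I want dark centers before recording spectra, and even then I won't claim that traces are absent.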